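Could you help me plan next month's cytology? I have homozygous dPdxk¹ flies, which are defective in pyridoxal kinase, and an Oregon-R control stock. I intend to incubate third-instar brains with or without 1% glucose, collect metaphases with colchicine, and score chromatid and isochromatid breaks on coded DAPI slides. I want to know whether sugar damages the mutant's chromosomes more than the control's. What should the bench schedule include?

In 1% glucose, about two fifths of the mitotic cells in dPdxk¹ brains keep a spindle despite standard colchicine treatment, and some go on to anaphase. Without added glucose, both mutant and wild type lose their spindles. Treating your four groups identically will therefore not ensure that they are arrested alike, so the schedule needs a direct check.

First, dissect enough larvae to supply both chromosome slides and antibody staining. Put each genotype, with and without glucose, into 2 mL of 0.7% NaCl containing 10% fetal bovine serum, and hold the brains at 25°C for four hours. At two and a half hours, add colchicine to 10 µM. Fix 90 minutes later.

Second, search the DAPI slides for anaphases, and immunostain the parallel brains for tubulin. Divide the number of mitotic cells with spindles by the number of mitotic cells examined. Do this for Oregon-R in glucose as well, since it is not settled whether sugar affects the arrest in wild type.

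Third, if spindles remain, repeat with 1.7 mM tyrosine (0.31 mg/mL) present from the start in all four groups. Expect the resistant fraction to fall by about half, leaving some spindles. Glycine at that concentration does not help, and you should not count on stronger or longer colchicine treatment.

Fourth, compare breakage against matching brains without tyrosine. Tyrosine does not detectably alter breakage in glucose-treated mutants, but the evidence is too limited to exclude a modest shift. Its known benefit is fuller spindle loss, and surviving spindles alone are no reason to throw out your other counts.

Use pyridoxal phosphate only in a separate rescue control. At 1 mM it halves resistance too, but it strongly suppresses sugar-induced breaks.

If you find no spindles, keep your original schedule. Otherwise, run the main comparison with tyrosine in every dish, once you have confirmed that breakage stays similar.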